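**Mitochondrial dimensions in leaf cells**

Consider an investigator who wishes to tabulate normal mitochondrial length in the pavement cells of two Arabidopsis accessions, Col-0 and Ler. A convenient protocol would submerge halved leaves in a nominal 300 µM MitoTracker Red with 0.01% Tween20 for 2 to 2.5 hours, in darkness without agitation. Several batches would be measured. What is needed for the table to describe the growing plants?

The measurements must come from fresh, unstained tissue. Under the protocol described, mitochondria measure longer than in unstained leaves expressing a reporter. Replication cannot uncover the error, because every batch receives the same treatment.

Two explanations have been proposed, and neither has been tested. The dye may bind nonspecifically or change membrane potential, or the still, dark, submerged leaf may become short of oxygen. The following procedure avoids both dye and soak.

1. Introduce a mitochondrial reporter, such as matrix-targeted SHMT-roGFP2, into each accession by transformation or by crossing and backcrossing. This is the main cost.
2. Grow the plants together and select leaves of matching age.
3. Prepare the microscope before cutting anything.
4. Cut a single leaf, and mount and image it in under four minutes. Do not hold leaves in buffer.
5. Trace mitochondria in coded images, and summarise the lengths by plant.

Where dye must be used for length, validate it first. Divide matched reporter plants into a freshly mounted group, a stained group, and a group soaked identically without dye. Measure blind, reading the dye channel in stained leaves and the reporter channel in the rest. Accept the protocol only if stained and fresh lengths are close enough to rule out any difference of consequence. Agreement between the two soaked groups is insufficient, since both could be elongated.

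If soaking alone increases length, try shortening or aerating it. If only staining does, try less dye. Repeat the comparison after any adjustment. Other doses, including the usual nanomolar ones, need the same check, as do other times, tissues, dyes and species.

Staining remains useful for locating mitochondria in a cell layer and for detecting, though not sizing, strong high light elongation between identically stained groups. For a table of normal lengths, use the freshly mounted reporter leaves.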